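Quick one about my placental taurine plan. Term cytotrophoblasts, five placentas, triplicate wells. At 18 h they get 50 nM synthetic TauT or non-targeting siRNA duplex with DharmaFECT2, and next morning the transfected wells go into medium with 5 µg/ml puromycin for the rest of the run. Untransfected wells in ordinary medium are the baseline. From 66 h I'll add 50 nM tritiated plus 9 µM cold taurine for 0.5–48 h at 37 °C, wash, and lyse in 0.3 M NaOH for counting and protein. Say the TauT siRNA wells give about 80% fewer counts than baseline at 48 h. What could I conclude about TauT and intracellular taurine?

A transfected cell in this plan receives a short RNA duplex at 18 h and begins to lose TauT message. The duplex carries no resistance gene, so when puromycin arrives the next morning, the cell is as sensitive as one that was never transfected. Within minutes its ribosomes begin releasing truncated proteins, and over the following hours normal protein replacement and differentiation fail. Being non-dividing does not protect it, because it still needs translation.

When the label is added at 66 h, the cell has spent about a day in 5 µg/ml puromycin. By the 48 h uptake point it has spent about three days there, an exposure that kills most non-resistant mammalian cells. Concentrating taurine requires an intact membrane and a sodium gradient, so a dying cell takes up little and leaks what it holds. Detached cells then disappear in the washes. Meanwhile, the baseline cells remain in ordinary medium and continue accumulating label.

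Cell loss and injury could easily account for the whole 80% reduction. Dividing by protein would not rescue the comparison, since debris contributes protein and any survivors are translationally poisoned. The non-targeting wells should collapse too, with low counts, low protein and visible detachment. Even a difference between the two siRNAs would describe dying cells.

The result would therefore support no conclusion about TauT and intracellular taurine, and its likeliest cause would be puromycin toxicity. The puromycin should be omitted, since synthetic siRNA cannot be selected this way. All groups should receive the same medium, with knockdown and viability confirmed, and counts per milligram of protein compared between TauT and non-targeting wells. Early points would then estimate uptake and late points net accumulation of supplied taurine. Total intracellular taurine, including the pre-existing unlabelled pool, would need a direct assay such as HPLC.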